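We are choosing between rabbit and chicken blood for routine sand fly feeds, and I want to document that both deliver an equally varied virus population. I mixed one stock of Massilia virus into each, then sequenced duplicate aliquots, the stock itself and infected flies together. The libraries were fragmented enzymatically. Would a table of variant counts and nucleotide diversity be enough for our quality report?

That table could make the more damaging blood look like the richer inoculum. Guanine may oxidize in blood, well before fragmentation, and the resulting G>U calls can multiply both measures. Duplicates would share the error.

Make the substitution spectrum the center of your report. Equalize depth and call each library without discarding rare variants. List all twelve types in genome orientation, with G>U distinct from C>A. Give counts and rates, calculating the G>U rate, for example, as U bases at consensus G sites divided by all bases read there. Compare both meals with the flies and stock, and plot calls by position and type.

If dispersed, low-frequency G>U stands out only in blood, use the stock as your measure of input diversity. If it stands out everywhere, examine library preparation. Report 1 − Σp² per site, where p is allele frequency, with and without G>U for all samples, and see whether the meals draw closer.

Evidence is slim, so filter nothing if spectra agree. One batch of each also cannot separate donor species from batch effects.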